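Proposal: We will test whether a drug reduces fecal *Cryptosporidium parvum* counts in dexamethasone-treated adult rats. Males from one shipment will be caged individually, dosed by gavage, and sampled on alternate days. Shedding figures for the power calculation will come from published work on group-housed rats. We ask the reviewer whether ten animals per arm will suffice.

Review: Uneven drug intake would be the usual objection, but gavage takes care of it.

My concern is that the planning figures describe animals living differently from yours. Husbandry that makes replicates independent can also change the biology being replicated, so the assumed baseline may never appear. If your solitary controls shed little, ten per arm could miss a useful drug.

In rats this is only a suspicion. In immunosuppressed mice, however, single housing can lower the proportion shedding *C. parvum* from about 95% to 55–60%, and output by sixfold or more. The reason is unknown.

Before fixing the number, pilot untreated rats both alone and in several group cages. Unless the solitary animals shed reliably, use equal groups, randomize whole cages, and separate marked animals only briefly for pellets. Calculate the sample size from the matching pilot figures, then multiply by 1 + (m − 1)ρ, where m is animals per cage and ρ is the within-cage correlation, trying several plausible values.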